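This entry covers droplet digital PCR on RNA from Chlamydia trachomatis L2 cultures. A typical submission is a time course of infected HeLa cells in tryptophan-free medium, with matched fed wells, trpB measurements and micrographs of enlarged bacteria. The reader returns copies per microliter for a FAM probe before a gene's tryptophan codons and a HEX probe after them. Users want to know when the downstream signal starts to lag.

Flat time courses can arise because the gene is unresponsive or because the shortage was too mild. Omitting tryptophan can induce trpRBA and persistence while leaving ytgCR without its downstream drop. Precise counting cannot distinguish these possibilities.

1. Request an additional series with 120 µM indolmycin in tryptophan-free medium, starting 8 hours after infection and sampled through 28 hours. This inhibits tRNA charging directly.
2. Retain fed wells and add vehicle to the withdrawal series, so that drug effects can be separated.
3. Count ytgD and ytgA at every time point. A fall in their ratio against fed wells demonstrates polarity, which trpB and micrographs cannot do.
4. Divide HEX concentration by FAM concentration, then by the matched fed ratio, to correct for baseline imbalance.
5. Sign off a negative only when it includes indolmycin samples that passed step 3, since operon polarity alone does not guarantee polarity within genes. Label withdrawal results "medium-only limitation."
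6. Confirm with titrated interferon-gamma, because the treatment difference rests on one gene and no severity cutoff is known.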